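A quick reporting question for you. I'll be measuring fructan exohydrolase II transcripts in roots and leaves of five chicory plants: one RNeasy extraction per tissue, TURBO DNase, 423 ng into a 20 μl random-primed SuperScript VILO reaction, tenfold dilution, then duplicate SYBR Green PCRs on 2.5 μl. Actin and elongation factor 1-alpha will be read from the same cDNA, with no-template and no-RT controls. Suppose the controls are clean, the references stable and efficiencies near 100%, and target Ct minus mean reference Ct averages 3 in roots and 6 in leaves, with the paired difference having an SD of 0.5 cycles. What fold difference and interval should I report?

Let's start on the cycle scale, where we do the statistics. The target sits 3 cycles behind the references in roots and 6 behind in leaves, so the paired difference is 3 cycles. A smaller delta Ct means more transcript, and with doubling each cycle we get 2 cubed, or eightfold, in favour of roots.

Before trusting that, we should ask whether root and leaf extracts behave differently, since polysaccharides or phenolics could inhibit the enzymes. We are loading only about 5 ng of RNA equivalent per PCR after dilution, and any general loss affects the references too. To erase the result, we would need an eightfold bias specific to the target, which is implausible with stable references and good efficiencies. We might also worry about efficiency being slightly below perfect, but at 95% we would get 1.95 cubed, or about 7.4, which changes little.

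Now we build the interval. The duplicates are averaged, leaving five paired differences, one per plant. Our standard error is 0.5 divided by the square root of 5, or 0.224 cycles. With four degrees of freedom, t is 2.776, giving a margin of 0.62 cycles and limits of 2.38 and 3.62. Raising 2 to each limit gives 5.2 and 12.3, so the interval is asymmetric on the fold scale, as it should be.

We report that fructan exohydrolase II transcripts were 8.0-fold more abundant in roots than in leaves (geometric mean, 95% confidence interval 5.2 to 12.3, five paired plants), normalised to actin and elongation factor 1-alpha. If we prefer leaves relative to roots, the ratio is 0.125, with an interval of 0.081 to 0.19.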